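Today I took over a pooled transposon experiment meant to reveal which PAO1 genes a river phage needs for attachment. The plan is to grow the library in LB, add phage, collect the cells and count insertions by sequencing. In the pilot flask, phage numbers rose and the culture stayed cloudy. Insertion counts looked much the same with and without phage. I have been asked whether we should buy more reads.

More reads will do little if receptor mutants have hardly any advantage. A library depends on selection just as spontaneous mutants do. If ordinary cells display little receptor in LB, they survive and keep their share of the pool.

I will start with the library's parent, comparing LB against MOPS containing 20 mM acetate, calcium and iron. I will inoculate exponential cells at 10⁵ CFU/mL, with and without phage at an MOI of 1, and record density for 24 hours. I want visible clearing and a low ratio of infected to uninfected curve area. Support for changing media is limited and inconsistent across labs, so this pilot has to justify it.

Then I will preculture and challenge the library in the successful medium. The phage-free control must share it, or nutritional effects will confound the comparison. I will rank genes by enrichment over that control and test individual mutants, still in that medium, for resistance and lost adsorption. Complementation should restore binding and plaques.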